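Compare something with nothing, and you measure everything it brings along. Researchers meet this when assaying a tagged protein inside delivery particles by the light it generates. Untagged particles can glow too, possibly because their proteins slightly stimulate the detection enzyme. Plain buffer never reveals that contribution, which may be the entire reading when cargo is scarce. The useful blank keeps everything except the feature of interest.

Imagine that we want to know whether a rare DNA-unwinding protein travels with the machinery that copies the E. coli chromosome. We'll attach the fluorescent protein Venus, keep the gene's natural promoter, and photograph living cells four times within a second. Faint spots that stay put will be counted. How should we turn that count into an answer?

Again we seek a small signal from one component of a package, and the remainder could supply it. Venus is the counterpart of the particle, and ordinary cells would be the buffer blank. Using them alone could make a wandering protein appear anchored.

One might expect free molecules to blur away. Yet Venus by itself, made from a low-copy gene's promoter, can give apparently stationary spots in about three cells in ten, even where replication happens. Untagged cells may score below one in a hundred. The cause is unknown, and not every laboratory sees this, so each should check.

Build a strain with the target's coding sequence removed from the fusion, leaving Venus under the same expression signals. Look for an excess over it in independent experiments, distrusting gaps of a few percentage points. Then ask whether that excess disappears in non-replicating cells. Finally, image replication proteins of known copy number, so that a negative answer comes with a detection limit.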